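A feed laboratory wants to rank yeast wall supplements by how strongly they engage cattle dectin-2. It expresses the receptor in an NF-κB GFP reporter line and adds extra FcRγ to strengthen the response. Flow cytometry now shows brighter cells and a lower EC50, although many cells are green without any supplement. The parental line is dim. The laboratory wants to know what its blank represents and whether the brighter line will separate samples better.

Begin with what the receptor encounters. Its input is added ligand plus the culture's own glycans, since mammalian cells carry high-mannose structures. Schematically,

GFP = background + f[g × (added ligand + culture glycans + spontaneous activity)],

where f saturates and the gain g rises with FcRγ. A blank removes only the first input. Greater gain can expose weak recognition of the second, so calling the blank spontaneous overestimates the third.

To separate them, occupy the binding site without clustering the receptor.

1. Compare parental, receptor-only, adaptor-only and double-expressing cells. This establishes receptor dependence, though not binding.
2. Grow cells in 25 mM mannose, 25 mM galactose as a nonbinding control, or ordinary medium. Allow about 48 hours, because existing GFP must clear.
3. Mock-stimulate for 16 hours in the same media, then measure.
4. Check that mannose spares an unrelated pathway, such as dectin-1, since it can affect metabolism.

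A mannose-specific drop supports recognition of glycans, whether on the same cell, on neighbors or in serum. The remainder could be incomplete competition, old GFP or spontaneous activity. Evidence for this explanation is narrow, so the cattle receptor needs its own test.

The model also shows why brightness can mislead. Gain lifts the blank toward saturation and can magnify differences between cells, making doses overlap even as EC50 falls. Measure that overlap in lines with and without extra adaptor.

1. Collect about 100,000 cells over nine or ten doses, from zero to saturation.
2. Bin fluorescence and compute I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p.
3. Maximize I over dose probabilities to get capacity.
4. Because sparse bins inflate it, resample at several sizes N and take the intercept of capacity against 1/N. Use a bin count where estimates plateau and shuffled data give nearly zero.
5. Explain any change by comparing the variance of per-dose means (signal) with the mean of per-dose variances (noise).

The line with higher capacity distinguishes doses better.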